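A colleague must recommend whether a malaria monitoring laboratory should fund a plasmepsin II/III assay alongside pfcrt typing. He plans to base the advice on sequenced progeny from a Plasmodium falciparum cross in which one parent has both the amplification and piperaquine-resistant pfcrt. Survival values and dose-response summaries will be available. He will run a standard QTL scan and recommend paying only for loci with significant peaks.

Keeping only the loci with peaks is routine, but here it could discard a real contributor to resistance. Extra plasmepsin copies further reduce piperaquine sensitivity in parasites with resistant pfcrt, and a scan can still show nothing at the array. The likely reason is that offspring often inherit its flanking markers with fewer copies than the parent had. If the marker classes preserve a third of the parental copy difference, detecting a linear effect takes about nine times as many offspring.

The funding advice should rest on dosage itself. He should compute repeat depth relative to single-copy flanking depth for all phenotyped progeny, then lay out the counts by pfcrt genotype to see where data are scarce. Within each genotype, he should estimate the change in response per copy and its confidence interval. The two readouts need their own fits, since they can show the association in different backgrounds. A wide interval from a handful of multicopy clones gives no grounds for a cut.

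He should remove the peak requirement, keep the plasmepsin assay in the proposal and use the slopes to describe what it adds to pfcrt typing.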